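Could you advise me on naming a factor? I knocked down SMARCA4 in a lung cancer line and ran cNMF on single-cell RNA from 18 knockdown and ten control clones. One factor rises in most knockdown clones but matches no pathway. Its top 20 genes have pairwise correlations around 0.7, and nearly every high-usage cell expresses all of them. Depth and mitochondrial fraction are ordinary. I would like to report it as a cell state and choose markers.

Go ahead and treat it as a shared expression program. An unannotated factor needs more caution when its genes are also weakly coexpressed, particularly after a chromatin perturbation. Cells may then be derepressing different subsets of genes, which cNMF gathers into one factor although the cells barely resemble each other. That would call for comparing cell similarity and clone dispersion against factors from shuffled data.

Your genes correlate at around 0.7 and appear together in nearly every high-usage cell, so these cells do share a signature. Pathway databases are incomplete, and a missing match does not undo that.

1. Confirm that the factor persists at neighboring ranks.
2. Compare median usage between knockdown and control, treating each clone as one replicate.
3. Choose markers that load strongly, are readily detected, and contribute little to other factors.
4. Check a few together by RNA FISH or antibody staining in fresh cultures.

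Name the state after its leading genes, and leave its function open until you have tested it.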